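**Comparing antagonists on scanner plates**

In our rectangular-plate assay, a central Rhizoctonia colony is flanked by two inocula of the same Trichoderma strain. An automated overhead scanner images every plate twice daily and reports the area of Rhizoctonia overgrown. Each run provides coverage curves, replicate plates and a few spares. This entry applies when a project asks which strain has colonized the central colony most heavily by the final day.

Scans measure area, so they can miss denser mycelium and invasion along the agar beneath the colony. Measure total Trichoderma DNA as follows.

1. Save a final scan and note sporulation. Coverage remains a useful secondary measure, and harvesting destroys it.
2. Section spare plates vertically through the contact zones to locate the invasion, whose route depends on the host. Fluorescent strains make this easier.
3. Collect all mycelium inside the Rhizoctonia outline, including overgrowth and the layer against the agar, and nothing outside it. **This step matters most**, because plugs and light scrapes can miss patchy or buried growth.
4. Weigh, freeze and homogenize each harvest separately, then extract a weighed portion. Thorough mixing makes that portion representative.
5. Run absolute qPCR with Trichoderma-specific primers. The target must have equal copy number across strains, ideally one per genome, for counts to be comparable. Add a Rhizoctonia assay if you also want to estimate suppression.
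6. Fit Cq = a + b × log10(copies) to tenfold dilutions of a known standard, so that each reaction yields N = 10^((Cq − a)/b) copies.
7. Check that Rhizoctonia-only DNA gives no signal and that efficiency, 10^(−1/b) − 1, is about 90–110%. Test diluted extracts too, because inhibitors lower counts.
8. Calculate copies per colony as N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Report this total, since Trichoderma's share of the DNA also rises when the host declines.
9. Compare log10 totals within one host, treating plates as replicates because they grew independently. A mean difference d is a 10^d-fold change.

Evidence for the gap between coverage and DNA is limited and offers no general correction factor, so compare both on your own plates. Spores and dead cells contribute DNA, and higher totals alone do not prove parasitism, killing or plant protection.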